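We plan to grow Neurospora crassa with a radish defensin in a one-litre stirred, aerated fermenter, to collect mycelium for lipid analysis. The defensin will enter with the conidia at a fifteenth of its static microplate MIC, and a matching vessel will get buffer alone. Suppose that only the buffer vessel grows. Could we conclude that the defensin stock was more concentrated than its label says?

That inference holds only if a given concentration acts equally in both settings. Between your assay and your fermenter, mixing, aeration and volume all change, and an inhibitor's potency under one set of conditions is no guarantee of its potency under another.

There is a precedent in the antifungal protein AfpB, which can completely inhibit Penicillium digitatum in strongly shaken flasks at around a sixtieth of the plate MIC when added at inoculation. The mechanism is unknown, so this gives grounds to suspect a shift with your defensin, but doesn't predict one. Still, a correctly labelled stock might leave your vessel barren. You could conclude only that this addition prevented growth in this fermenter, and blaming the stock might lead you to repeat the failure with a fresh one.

To separate the explanations, retest the stock in the original plate assay, where a true label should give the usual MIC. Then find the working dose in the fermenter itself, with the final stirring, airflow, medium, inoculum and harvest time. Work through twofold steps from MIC/16 towards MIC/1,000, with a buffer control, extending the range until you have bracketed partial growth. Weigh each harvest, and repeat the chosen dose before collecting for lipids, because one doubling may separate a small crop from none.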